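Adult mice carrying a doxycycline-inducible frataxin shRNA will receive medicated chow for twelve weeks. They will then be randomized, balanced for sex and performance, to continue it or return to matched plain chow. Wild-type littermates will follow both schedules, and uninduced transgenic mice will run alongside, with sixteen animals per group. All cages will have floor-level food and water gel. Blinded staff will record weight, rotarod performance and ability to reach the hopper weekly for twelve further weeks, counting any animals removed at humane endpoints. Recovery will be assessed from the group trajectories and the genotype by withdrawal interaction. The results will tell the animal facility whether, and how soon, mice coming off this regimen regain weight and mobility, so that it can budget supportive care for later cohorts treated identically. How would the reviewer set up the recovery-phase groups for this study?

Taking away medicated chow does not restore frataxin that day. Doxycycline has to clear, the remaining silencing RNA has to decay, and the protein has to be made again. After twelve weeks of dosing, that could delay recovery appreciably. Would the delay mislead anyone here? It would if the aim were to time recovery from the moment frataxin returns. But the facility needs the time from the change of chow, and later cohorts will have the same lag. It belongs in the estimate, and a washout period or different induction method would make the answer less useful.

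Doxycycline and the diet change can themselves affect appetite and weight. Wild-type littermates on both schedules reveal those effects, and the interaction shows whether withdrawal does something additional in the transgenic mice. Aging and weekly rotarod practice affect every group, while the uninduced transgenics show what healthy performance looks like with any leaky expression included. Randomizing after induction, balanced for performance, also keeps the withdrawal group from starting with the healthier animals.

I would be more worried by an apparent recovery caused by losing the sickest mice, since the survivors' average can rise without any individual improving. However, humane removals are counted and each animal is followed weekly, so that pattern would be visible. Floor-level food and gel reduce the chance that weight merely reflects access to the hopper, and reaching the hopper is scored directly, which is close to what the facility needs for budgeting.

Sixteen animals per group should reveal a recovery large enough to change care, although rare, prolonged dependence will be estimated poorly. Some deficits may outlast the study, but learning that support is needed for at least twelve weeks would still be a usable answer.

I cannot predict how fully these mice will recover, but I am confident that the comparison fits its purpose. I would keep the five groups exactly as proposed and count recovery time from the day the chow changes.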